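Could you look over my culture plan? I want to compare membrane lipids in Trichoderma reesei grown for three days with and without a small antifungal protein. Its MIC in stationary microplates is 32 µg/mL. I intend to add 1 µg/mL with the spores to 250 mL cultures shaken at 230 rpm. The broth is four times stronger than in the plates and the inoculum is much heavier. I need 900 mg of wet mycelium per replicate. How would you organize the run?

I would hold off on the full run, because 1 µg/mL may leave you nothing to extract. Under strong shaking, an antifungal protein present from the start can abolish growth at roughly MIC/60, which for you is about 0.5 µg/mL. Half of that can leave only around a twentieth of the normal mass. This can happen even with stronger broth and more spores. The cause is unknown and the evidence is limited to a single protein and fungus, so you need to measure your own pair.

First, confirm that you want lipids from mycelium that developed with the protein. If the immediate reaction is your real interest, grow the cultures first and try 8 µg/mL, or MIC/4, for one to three hours. That secures the biomass but answers a different question.

Second, for continuous exposure, rehearse the actual experiment. Keep the same flasks, 250 mL volume, 230 rpm, broth, spore density and three-day harvest. Test 2 µg/mL and six successive halvings, ending near 0.03 µg/mL, alongside an untreated flask. The lowest doses matter most, since they take you well past MIC/100. Continue downward if nothing grows, or upward if nothing is inhibited.

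Third, filter, blot and weigh every culture in the same way. Repeat the promising doses and take one that reliably reduces growth while leaving a workable harvest. Avoid rounding it upward, since one doubling can eliminate a small yield.

Fourth, divide 900 mg by the treated yield per flask and round up. If you obtained 200 mg, for example, you would pool five flasks per replicate.

Finally, compare the treated-to-control mass ratio in the full run with the rehearsal. If growth is badly stunted, some lipid differences may reflect developmentally younger mycelium.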